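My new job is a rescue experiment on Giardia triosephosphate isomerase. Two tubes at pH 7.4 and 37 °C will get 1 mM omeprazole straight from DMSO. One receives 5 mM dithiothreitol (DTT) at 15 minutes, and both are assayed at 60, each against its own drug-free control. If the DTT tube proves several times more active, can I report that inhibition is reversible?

The enzyme might fade during a warm hour, but the drug-free controls correct for that.

What bothers me is that one endpoint can't separate repair from prevention. I'd be choosing repair on the strength of a mechanism whose first step is absent, and without that step a compound may bind in quite another way.

The absent step is acid activation, which leads to the cleavable disulfide. With a half-life near 15 minutes, merely quenching the drug would leave about 50% activity against 6%. I could announce an eightfold rescue without reviving a single molecule.

Quenching is just what DTT does in this system. Neutral omeprazole leaves cysteine adducts that survive reduction, probably thioethers at benzimidazole C2, so neither activity nor thiols return. I'll assay immediately before adding DTT and repeatedly afterwards, with further additions at about 75% and 20% activity. Unless a trace climbs, I'll report that DTT halted inactivation without reversing it.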